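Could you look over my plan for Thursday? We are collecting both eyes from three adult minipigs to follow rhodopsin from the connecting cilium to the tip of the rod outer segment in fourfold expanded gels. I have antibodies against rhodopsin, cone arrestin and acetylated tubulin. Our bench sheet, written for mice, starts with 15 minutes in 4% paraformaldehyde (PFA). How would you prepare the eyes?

Give one eyecup per pig 3 hours in 4% PFA, then 24 hours in 2% PFA. In dog retina, your short fixation leaves outer segments badly distorted even while cilia look normal. The longer schedule protects them better without noticeably limiting expansion or shifting ciliary proteins. Retain the full SDS denaturation, 90 minutes at 95°C.

Pigs may behave differently, so fix each fellow eye for 15 minutes. Choose between the schedules by checking rhodopsin and cone arrestin staining against unexpanded sections, and separately confirming that the gels grow roughly fourfold.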